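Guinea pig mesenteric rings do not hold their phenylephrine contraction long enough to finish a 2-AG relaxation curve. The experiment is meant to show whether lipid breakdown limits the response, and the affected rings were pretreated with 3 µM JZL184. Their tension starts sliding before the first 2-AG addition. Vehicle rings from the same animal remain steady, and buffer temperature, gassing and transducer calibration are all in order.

Only treated rings fade, and they do so before receiving 2-AG, which points to relaxation by JZL184 itself. Extra phenylephrine would only mask this. Use fresh rings with 300 nM JZL184 for 40 minutes, allowing its covalent inhibition to build up. That exposure enhances 2-AG relaxation in rat mesenteric arteries, but the tolerated limit is uncertain and may vary between species. Check it against vehicle in contracted rings, omitting 2-AG, over a full run. Keep reducing the concentration until tone holds equally well, and only then compare curves.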